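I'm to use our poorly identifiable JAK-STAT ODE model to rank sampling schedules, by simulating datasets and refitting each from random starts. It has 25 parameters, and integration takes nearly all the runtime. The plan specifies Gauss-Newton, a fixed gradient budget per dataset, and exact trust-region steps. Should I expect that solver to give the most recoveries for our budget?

The obvious objection is the cost of factorizing matrices, but that vanishes beside the integrations. What bothers me is that we would be answering an approximate question very precisely. Precision of that kind can carry the question's defects straight into the answer.

Gauss-Newton omits part of the curvature, so my steps could keep earning middling decreases while the radius sits still. I might then mark a schedule as uninformative when its refits had merely run out of budget.

So I shouldn't expect the highest yield. Exact steps can give fewer successes per gradient evaluation than steps in the gradient–Newton plane, probably because they track Hessian errors more closely. Not every lab sees this, so I'll try both on a few simulated datasets with shared starts. For each dataset I'll count runs within two negative log-likelihood units of the pooled best, with and without dividing by gradient evaluations. I'll also log how often the actual decrease is 0.25 to 0.75 of that predicted. Unless exact steps clearly win, I'll rank the schedules using the plane.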